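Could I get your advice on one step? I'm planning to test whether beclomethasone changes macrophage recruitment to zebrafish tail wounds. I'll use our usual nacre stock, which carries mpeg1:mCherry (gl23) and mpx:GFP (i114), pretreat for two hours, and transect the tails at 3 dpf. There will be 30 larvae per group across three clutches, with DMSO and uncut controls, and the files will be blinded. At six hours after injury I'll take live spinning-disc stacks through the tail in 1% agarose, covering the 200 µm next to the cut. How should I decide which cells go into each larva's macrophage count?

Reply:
The natural unit is an mCherry-positive cell body, so it is worth asking what else could look like one in these tails. Nacre removes melanophores but leaves xanthophores and iridophores, which can fluoresce or scatter light. However, xanthophore autofluorescence is mainly a concern with blue excitation, and iridophores are sparse, stereotypically placed and recognisable by their reflectivity. Neither should readily pass for a macrophage with red cytoplasm. The non-macrophage mpeg1 populations that complicate older fish, including B cells, are not a practical concern at 3 dpf.

Neutrophils are the next possibility, and your green channel handles them well, since i114 labels them brightly. Rejecting everything with any green would go too far, though. By six hours, macrophages may be touching neutrophils or engulfing their debris, and beclomethasone could change how often that happens by reducing neutrophil recruitment. Individual optical sections should distinguish a red cell containing a green inclusion from a cell whose whole cytoplasm is green.

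Shape could also mislead, because macrophages round up, extend long processes and crowd together at wounds, and a steroid may alter those behaviours. That would affect fluorescent area or a rule requiring branched cells much more than a count of bodies through the stack. Likewise, a drug effect on reporter expression is unlikely to hide cells within eight hours, because the mCherry already made is stable. Your uncut controls would reveal any substantial loss of visible cells.

I would use the ordinary rule, and I am confident it suits this experiment. Working through the blinded stacks with the same display settings, count each distinct mCherry-positive cell body once if its centre lies within 200 µm of the cut, using the equivalent region in uncut larvae. Include round and branched cells, and those with green inclusions, while leaving out detached specks and uniformly bright green neutrophils. That gives you one count per larva, with no extra marker or control needed.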